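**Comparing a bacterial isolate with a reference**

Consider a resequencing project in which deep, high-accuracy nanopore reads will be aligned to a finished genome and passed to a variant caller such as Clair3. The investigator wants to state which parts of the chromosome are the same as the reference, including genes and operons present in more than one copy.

Before declaring a repeat copy identical, inspect the primary alignments that extend well into its unique flanks, which establish where each read belongs. Missing calls are insufficient evidence: in one long, variant-dense E. coli repeat pair, most callers, including Clair3, overlook real SNPs that Medaka recovers. Accept identity when ample anchored reads cover the entire copy and match as uniformly as reads in single-copy sequence. Otherwise, try Medaka with the basecaller's matching model, or assemble the copy with both flanks, and report it as unresolved until its sequence is established.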